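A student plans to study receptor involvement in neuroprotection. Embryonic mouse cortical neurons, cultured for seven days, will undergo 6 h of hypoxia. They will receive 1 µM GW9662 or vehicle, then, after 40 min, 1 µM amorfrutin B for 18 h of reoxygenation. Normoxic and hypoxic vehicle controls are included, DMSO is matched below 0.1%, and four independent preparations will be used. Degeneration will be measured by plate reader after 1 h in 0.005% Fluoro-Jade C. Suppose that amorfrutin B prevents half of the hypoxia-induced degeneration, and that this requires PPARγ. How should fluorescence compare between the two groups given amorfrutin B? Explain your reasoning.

Fluoro-Jade C stains degenerating neurons, so fluorescence rises with damage. GW9662 binds PPARγ covalently, and the 40 min pretreatment blocks the receptor before amorfrutin B arrives. Toxicity from GW9662 itself could mimic lost protection, but 1 µM is a standard blocking concentration, roughly tenfold or more below where toxicity usually becomes a concern, and DMSO is low and matched.

The group given GW9662 plus amorfrutin B should therefore fluoresce more than the group given amorfrutin B alone. Amorfrutin B alone should read about midway between the normoxic and hypoxic vehicle controls, whereas adding GW9662 should remove the protection and return fluorescence to about the hypoxic vehicle level.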